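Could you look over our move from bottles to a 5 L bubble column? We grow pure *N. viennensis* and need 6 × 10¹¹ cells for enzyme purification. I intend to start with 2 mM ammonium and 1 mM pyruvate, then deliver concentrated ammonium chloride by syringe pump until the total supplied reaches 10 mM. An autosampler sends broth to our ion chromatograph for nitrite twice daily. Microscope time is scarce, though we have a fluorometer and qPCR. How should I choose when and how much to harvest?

Change the feed first. Your pyruvate covers only the starting ammonium. The cells fix CO2, but they need pyruvate to remove peroxide, and more is consumed as more ammonia is oxidized. As designed, the column could stop gaining cells partway through while the chromatograph keeps reporting progress.

1. Deliver at least 1 mol of pyruvate per 2 mol of ammonium. You will pump in 40 mmol of ammonium, so pump in 20 mmol of pyruvate alongside it. This brings the totals to 10 mM and 5 mM.
2. Sparge with air containing 0.5% CO2 and hold the pH at 7.5. Plain air can slow growth, probably by stripping CO2.
3. Book the microscope for two early counts. Divide the rise in cells by the rise in nitrite, which should give around 3–3.5 × 10⁷ cells/mL per mM.
4. Follow biomass independently to the end. Calibrate fluorometric readings of extracted DNA against qPCR, and sample most often in the second half of the feed. Check for bacteria, since pyruvate favors them and their DNA would inflate the signal.
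5. If biomass flattens while nitrite increases, check what the pump has actually delivered and make up any pyruvate deficit immediately. Confirm renewed growth with a count, and do not wait for nitrite production to slow.
6. Calculate volume as cells needed divided by measured density, then by the fraction you recover. For example, 3 × 10⁸ cells/mL and 80% recovery would require 2.5 L. If the pyruvate feed fails and you cannot count, use the last measured density, however high nitrite has gone.

The evidence for this ratio is thin, and nobody can give you an exact minimum from it. Your late samples will show whether it is enough in this column.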